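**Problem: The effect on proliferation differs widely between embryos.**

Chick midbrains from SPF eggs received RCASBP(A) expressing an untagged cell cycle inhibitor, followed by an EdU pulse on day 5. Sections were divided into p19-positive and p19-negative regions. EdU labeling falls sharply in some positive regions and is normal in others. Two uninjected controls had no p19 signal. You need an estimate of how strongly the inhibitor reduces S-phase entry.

**Likely cause:** Some "infected" regions may be uninfected, diluting the effect. Endogenous proviruses frequently produce patches of p19 in SPF embryos. Because siblings differ, two clean controls say little about the rest.

**Fix:** Redraw the regions before calculating anything. Label adjacent sections with antiserum specific for subgroup A envelope, or a probe for A-specific gp85 sequence, which distinguishes the vector from the endogenous subgroup E loci. Verify that the reagent labels infected tissue but spares uninjected Gag-positive tissue. Then compare EdU fractions in envelope-positive and envelope-negative regions within each embryo, confirming inhibitor expression separately.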